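In pulldowns from COS-7 cells overexpressing GFP-tagged talin1 and its partner Caskin2, deleting talin's R8 domain increases Caskin2 recovery above the weak wild-type level, even though R8 binds Caskin2 directly. The usual test, deleting a domain and expecting less binding, would therefore reject a real site. The R8 double mutation R1523E/K1530E slightly increases Caskin2 recovery too, although it disrupts binding of another partner, DLC1.

Talin contains many similar domains, and fragments from two other regions also recover Caskin2, but extra sites alone do not explain a gain. One possible explanation is that the deletion opens talin's self-inhibited fold and exposes those sites. Alternatively, the altered protein may misfold and become sticky.

Before interpreting such a deletion, run one pulldown with three baits: tag alone, wild-type and the deletion. Test each against the normal partner and a version with its binding motif disabled. For Caskin2, deleting residues 1183–1202 or changing L1183, F1190, L1197 and L1201 to alanine removes binding to endogenous talin. Confirm similar partner input and normalise to captured bait.

- If the deletion loses binding, read it the usual way, as evidence that the domain contributes.
- If a gain vanishes on normalising, it reflects bait amount. Interpret the normalised signal.
- If the deletion also binds the motif mutant, suspect stickiness or a second interface, and test the isolated domain directly.
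- If the deletion keeps or gains motif-dependent binding, keep the original site as a candidate and look for others.

One workable way to find them is to model the motif against each domain separately with AlphaFold Multimer. Look for low predicted aligned error between chains across the five top models, and trust the screen only if it separates a known binder from a non-binder. Then pull down with fragments covering the original site, the candidates and a predicted non-binder. A positive fragment implicates only a region, and binding in lysate can be indirect.

To test for opening, first try an independent opening mutation with and without the deletion. Opening predicts that this mutation raises binding and that the deletion then adds little or no gain.

Whether the deletion's effect extends to other talin domains, partners or cell lines, to talin2, or to other repeated or self-inhibited proteins isn't established, so run the check there too. Lost binding remains the right expectation when you disable a protein's only binding site, such as Caskin2's talin-binding motif. Motif-dependent binding by a purified, unmutated domain shows a direct site, whichever explanation is right.

When a full-length deletion keeps or gains binding, test the domain on its own before ruling it out.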